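Dear colleague,

You might blame a leaky bacterial sensor on contaminating inducer. With the activator BjaR, however, heavy production is enough to start transcription unprompted. Cultures with and without inducer become harder to distinguish because the cells contain too much activator.

Mice offer a second example. Removing part of a transcription factor can raise its level, possibly by ending self-repression. The extra copies partly make up for their weakness, so the deletion seems milder than it is. Each time, quantity conceals a difference.

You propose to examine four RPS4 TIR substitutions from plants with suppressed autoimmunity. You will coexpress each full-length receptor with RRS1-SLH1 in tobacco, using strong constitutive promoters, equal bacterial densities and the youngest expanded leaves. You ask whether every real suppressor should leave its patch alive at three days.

Your promoters also create a surplus. Your mutant receptor matches the weakened mouse protein, and its output could reach the level needed for death. So some real suppressors may kill, and you could mistake them for passengers. Compensation is unproven here, since the whole complex might simply signal differently from the domain.

The known fix is particular to this system. Alongside the pair, express each substitution in the autoactive TIR fragment, residues 1–250, without any partner. Put wild-type fragment and GFP on the same leaf, and immunoblot both formats before collapse. If protein accumulates normally and death is reproducibly reduced in either assay, report the allele as impaired.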